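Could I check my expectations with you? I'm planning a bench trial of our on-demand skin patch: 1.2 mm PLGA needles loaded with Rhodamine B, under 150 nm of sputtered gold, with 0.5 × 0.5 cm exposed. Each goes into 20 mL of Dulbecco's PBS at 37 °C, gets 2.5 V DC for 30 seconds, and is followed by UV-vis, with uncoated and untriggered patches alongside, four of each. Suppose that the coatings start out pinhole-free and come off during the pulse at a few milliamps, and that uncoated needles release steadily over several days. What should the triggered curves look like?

If the triggered curves misled despite good controls, the pulse would be the suspect, since neither control experiences it. Anodic current in chloride could generate active chlorine and bleach Rhodamine B, understating release. However, 3 mA for 30 seconds supplies about 90 mC, while dissolving the roughly 70 µg of gold requires around 100 mC. Gold dissolution should therefore take much of the charge, and almost all the dye is still protected inside PLGA. Substantial bleaching is unlikely. Dissolved gold chloride absorbs mainly in the ultraviolet, well away from the dye's peak near 554 nm.

Heating could conceivably soften the polymer or, in later use, injure skin. Yet the pulse delivers only about 0.2 J, enough to warm 20 mL by roughly 0.003 °C. Local warming will be greater, but under 10 mW spread across a wetted patch is far short of the several degrees needed to matter.

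The triggered curves should stay at baseline until the pulse, then rise steadily over several days, resembling the uncoated curves shifted to the trigger time. A brief hydration lag or small surface burst is possible, but removing the gold only exposes the PLGA, which still sets the release rate. Untriggered patches should remain near baseline.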